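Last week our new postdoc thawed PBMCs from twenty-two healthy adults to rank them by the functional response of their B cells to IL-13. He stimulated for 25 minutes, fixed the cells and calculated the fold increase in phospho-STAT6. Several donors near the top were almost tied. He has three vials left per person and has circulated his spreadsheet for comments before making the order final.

Most people would first add replicates to break the ties. That would sharpen the phosphorylation estimates, but it is unlikely to correct the functional ranking. Donors make varying amounts of IL-13Rα1-LOR1a, a receptor with a shortened cytoplasmic tail. It still lets STAT6 become phosphorylated, yet drives many genes weakly and interferes with the full-length receptor. Two donors who tie at 25 minutes can therefore differ greatly the next day. Adding a surface receptor stain would not distinguish them reliably, as it detects both isoforms.

The remaining vials are better spent measuring CD23 induction. He should isolate B cells by negative selection and divide each preparation between medium alone and medium with 20 ng/mL IL-13. About 24 hours later, he should stain with a viability dye, anti-CD19 and anti-CD23. The spreadsheet should be sorted on this quantity, calculated within live B cells:

Response = % CD23-positive with IL-13 − % CD23-positive in medium alone.

Both percentages must come from the same harvest. CD23 on newly isolated cells differs widely between people and drops quickly in culture, so using it would distort the subtraction.

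A preliminary run on a few donors should cover several doses and both 24 and 48 hours. Should positivity approach the ceiling, he can use less cytokine or switch to median CD23 fluorescence with background subtracted. Germline IgE transcription is no substitute, because IL-13 alone is not expected to induce it in primary B cells.

A separate 30-minute pSTAT6 tube remains useful for interpretation. Phosphorylation without CD23 points downstream, whereas losing both may simply mean damaged cells. He should graph one against the other, rerun the highest and lowest donors from a new vial, and examine discordant donors by RT-qPCR specific for each isoform. That RNA should be taken when CD23 is read, since the isoform ratio moves during culture.

Only a small body of donor evidence supports this explanation, so his graph will be the best guide to how far the original order was off.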